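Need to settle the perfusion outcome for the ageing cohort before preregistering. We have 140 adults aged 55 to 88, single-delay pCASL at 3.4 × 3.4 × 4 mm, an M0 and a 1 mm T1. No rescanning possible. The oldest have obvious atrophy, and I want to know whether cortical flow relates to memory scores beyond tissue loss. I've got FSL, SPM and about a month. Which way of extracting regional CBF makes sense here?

I'd preregister partial-volume-corrected gray matter CBF, estimated in native ASL space with FSL's oxford_asl. Your voxels are thicker than the cortex, so a plain regional average falls with atrophy even when the remaining tissue is normally perfused.

Run fsl_anat on each T1, then pass its output to oxford_asl with --fslanat and --pvcorr. Supply your label duration, delay and, for a 2D readout, slice timing. Use a labeling efficiency of 0.85, reduced for any background suppression, and don't smooth beforehand. I'd calibrate against ventricular CSF if you can correct for coil sensitivity, since voxelwise M0 is itself contaminated by CSF in atrophic brains. Otherwise, use voxelwise calibration with that caveat.

Transform the atlas into ASL space and take means weighted by gray matter fraction, dropping voxels below about 10%. Make total cortex primary, with a few large secondary regions such as precuneus and posterior cingulate. Model memory on CBF, age, sex, education and regional gray matter volume adjusted for head size. You still need that volume term, because correction only addresses dilution of the signal.

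Prespecify three sensitivity analyses: uncorrected CBF in voxels with at least 70% gray matter, correction using SPM's segmentation, and correction that includes CSF. The first depends less on modeling, but retains few voxels in your oldest participants. The third matters because oxford_asl assumes CSF has no difference signal, yet some labeled water reaches it and gets credited to gray matter, which can inflate flow where sulci are wide. Regress the difference image on gray matter, white matter and CSF fractions in a 5×5 kernel, then quantify the gray matter coefficient. The gain in accuracy is uncertain, so repeat without CSF and see whether the memory association changes. If the spatial correction proves unstable, fall back on this three-compartment regression, which is simpler but blurs more.

Your main remaining weakness is the single delay, since late blood arrival can mimic low flow, especially with delays under 2 s. Calculate the spatial coefficient of variation of uncorrected gray matter CBF as a transit proxy, and check whether adjusting for it changes the result.

Spend the first week piloting ten scans across the age range, blind to memory scores. Check registration and whether white matter lesions are being labeled as gray, then freeze your settings and exclusion rules. That leaves ample time for all 140.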